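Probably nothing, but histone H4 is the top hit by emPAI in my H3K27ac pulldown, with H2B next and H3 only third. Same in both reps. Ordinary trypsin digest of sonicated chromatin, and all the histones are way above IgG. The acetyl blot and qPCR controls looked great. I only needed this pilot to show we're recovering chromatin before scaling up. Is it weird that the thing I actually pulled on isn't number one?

No, that's normal. You pull down whole nucleosomes, which contain two copies of each core histone, so you expect roughly equal amounts of all four.

Their order mostly reflects how well each is detected. Trypsin cuts H3's lysine- and arginine-rich tail into tiny pieces, and its modified peptides are often missed in a standard search, whereas H4 gives several easily detected peptides. Because emPAI is based on peptide counts, a few peptides can reshuffle such small proteins.

With histones well above IgG in both reps and good blot and qPCR controls, your pilot has shown what you needed. Go ahead and scale up.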